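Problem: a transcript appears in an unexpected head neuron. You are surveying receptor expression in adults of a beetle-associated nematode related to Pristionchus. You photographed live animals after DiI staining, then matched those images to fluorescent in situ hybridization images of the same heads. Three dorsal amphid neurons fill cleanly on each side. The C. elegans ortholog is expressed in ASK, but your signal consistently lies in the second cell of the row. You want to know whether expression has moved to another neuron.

Most people first recheck the probe and image alignment, then consult the C. elegans chart and report a switch from ASK to ADL. Those checks leave the cell names untested. Homologous neurons can gain or lose dye uptake while the overall picture stays the same. The row is ASK, ADL, ASI in C. elegans, but most likely ADF, ASK, ADL in P. pacificus. Your second cell could therefore still be ASK.

1. Trace the axons in fresh, well-filled animals. This step matters most. ADL is the cell whose axon avoids the amphid commissure, joins the nerve ring laterally and splits into dorsal and ventral branches. Trust that route above cilium number, since ADL has two cilia in C. elegans and one in P. pacificus.
2. Stain with DiO and score it separately from DiI. In P. pacificus, it fills only ADL and the more ventral ASJ. If tracing and DiO both place ADL last, count forward to a candidate ASK and then a candidate ADF.
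3. Test markers characterized in your species, if any exist. In P. pacificus, Ppa-odr-7 marks ADF and AWC, and Ppa-odr-3 marks ASK and the putative AWA, but their orthologs may behave differently. Do not use the receptor under study to name its own cell.
4. Inspect the endings last. An ADF like that of P. pacificus has two cilia on a bulbous base, which in that species lies about 14 µm behind the adult nose. Measure your own distance on trial images. Bundled cilia can look single, and the nonfilling putative AWA also has a pair.
5. Repeat on both sides of several animals. Disregard sheath entry order and channel position, which can vary within one worm.

Claim a change in expression only if it survives this remapping. Present the names as provisional homologies that do not establish function, and map dauers afresh if you include them.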